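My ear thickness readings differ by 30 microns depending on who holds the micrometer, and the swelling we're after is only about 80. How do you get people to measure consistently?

Take the operator's grip out of the measurement by using a spring-loaded, low-force thickness gauge with flat contacts, ideally on a stand. Screw micrometers squeeze fluid out of a swollen ear, and even the ratchet can be too forceful. Then have one person, blinded to treatment, take every reading in an experiment. Subtracting each ear's baseline cancels most of that person's bias.

Position is the next biggest problem, because ears thicken towards the base. Agree on one site in the outer half, clear of ridges, and keep a photograph by the bench. Zero the gauge, hold the ear flat without pulling, lower the contact gently and read after a fixed two seconds. Take the median of three placements. If readings fall each time, you're compressing the tissue. Brief isoflurane helps if restraint varies, and ears with tags or notches are best avoided.

To check technique, have everyone measure a feeler gauge, then the same ten ears twice, blind and in rotating order. Disagreement on metal points to zeroing or instrument handling, while disagreement only on ears points to pressure or placement. Aim for agreement within about 10 microns.

If people must share a study, give each the same mice throughout, balanced across groups. Weighing a 6 mm ear punch at the end provides a useful independent check.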